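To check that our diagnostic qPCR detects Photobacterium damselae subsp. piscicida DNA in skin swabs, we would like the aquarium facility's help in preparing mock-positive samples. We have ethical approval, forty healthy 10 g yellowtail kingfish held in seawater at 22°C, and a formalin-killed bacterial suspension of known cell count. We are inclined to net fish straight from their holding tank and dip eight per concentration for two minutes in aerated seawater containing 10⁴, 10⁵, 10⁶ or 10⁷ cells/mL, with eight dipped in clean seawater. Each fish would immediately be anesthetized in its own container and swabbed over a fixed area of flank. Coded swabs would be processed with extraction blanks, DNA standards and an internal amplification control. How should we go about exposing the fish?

Mock-positive swabs need only carry target DNA in a realistic background of skin mucus. Killed cells cannot colonize the fish, but they will be carried in the surface film, and immediate swabbing leaves little time for shedding. If the swabbed area retained 10 µL of bath, for illustration, it would hold about 100 cells at the lowest concentration and 100,000 at the highest. Some will rinse off during anesthesia, and only part of each extract enters the reaction, so the series should run from marginal to comfortable detection. That is a useful range.

Formalin-treated cells differ from purified DNA standards because crosslinking reduces the recovery of amplifiable template. Measured copies may therefore fall below the number of cells collected. This would matter when estimating an exact detection limit for live bacteria, but here it makes the check conservative. Even a tenfold loss should leave ample target at the upper concentrations.

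The bacterial baths might also contain residual formalin that the clean bath lacks. Any residue is diluted in seawater, contacts the fish for only two minutes, and is reduced again by the anesthetic bath and extraction. Meaningful skin damage or PCR inhibition is unlikely, and the internal amplification control would reveal inhibition, including any from salt, mucus or anesthetic.

Signal could also come from resident bacteria or transfer between samples. The eight control fish share the same holding water, netting and handling, so they would reveal background signal. Individual anesthetic containers remove the main route of transfer between fish, extraction blanks cover laboratory contamination, and coding prevents biased reading.

The fish can be exposed just as proposed. Net them from the holding tank, dip eight per concentration for two minutes in aerated seawater alongside the eight clean-water controls, then anesthetize individually and swab the fixed flank area straight away. This is very likely to provide suitable mock-positive samples.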